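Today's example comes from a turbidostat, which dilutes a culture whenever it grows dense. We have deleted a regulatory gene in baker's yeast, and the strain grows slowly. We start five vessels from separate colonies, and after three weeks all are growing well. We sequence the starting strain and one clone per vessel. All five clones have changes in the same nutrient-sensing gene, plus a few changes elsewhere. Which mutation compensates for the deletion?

You want to name the gene with five hits. But this machine rewards any cell that divides faster, and healthy yeast can improve too. That gene may simply suit life in the vessel.

So run the undeleted strain in separate vessels, with the same medium and settings, for the same three weeks. Sequence its starting stock and a clone from each vessel. The stock alone won't do, because it never faced the selection. Subtract each ancestor's variants, remembering large deletions, and compare the backgrounds gene by gene. Anything hit in both is probably an adaptation to the turbidostat.

Now sort what remains by pathway. Five genes hit once each may amount to one pathway hit five times. Favor the pathway whose alteration would offset your deletion.

Two control vessels will miss a gene that mutates in half of lineages a quarter of the time, so check a doubtful gene in more lineages. Finally, rebuild both kinds of change in the original mutant, singly and together, and put the shared one into healthy yeast. Shared changes may still contribute, and until you measure those strains you have only candidates.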